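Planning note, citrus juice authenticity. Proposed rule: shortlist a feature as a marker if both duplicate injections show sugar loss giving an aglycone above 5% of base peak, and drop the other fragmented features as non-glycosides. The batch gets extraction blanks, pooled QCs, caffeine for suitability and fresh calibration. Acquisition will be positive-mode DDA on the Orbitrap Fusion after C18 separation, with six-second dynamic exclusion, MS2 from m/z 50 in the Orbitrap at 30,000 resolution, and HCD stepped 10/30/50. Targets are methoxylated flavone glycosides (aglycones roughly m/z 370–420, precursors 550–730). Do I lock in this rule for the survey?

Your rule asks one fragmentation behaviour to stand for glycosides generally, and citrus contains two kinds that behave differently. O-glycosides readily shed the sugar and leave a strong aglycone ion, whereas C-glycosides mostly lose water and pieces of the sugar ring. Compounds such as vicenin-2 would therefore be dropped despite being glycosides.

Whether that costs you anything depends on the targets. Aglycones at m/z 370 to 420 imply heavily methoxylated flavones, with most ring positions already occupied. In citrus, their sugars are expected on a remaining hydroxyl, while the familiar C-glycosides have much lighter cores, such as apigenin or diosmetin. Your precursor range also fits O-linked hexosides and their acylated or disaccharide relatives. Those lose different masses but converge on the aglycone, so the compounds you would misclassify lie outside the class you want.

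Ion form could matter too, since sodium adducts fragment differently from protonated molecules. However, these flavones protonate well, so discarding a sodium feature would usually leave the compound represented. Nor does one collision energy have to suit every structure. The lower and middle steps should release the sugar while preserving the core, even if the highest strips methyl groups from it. Dropping a feature also assumes that an aglycone, once made, reaches the detector. Does anything in the batch show that? Calibration establishes mass accuracy, and caffeine's ions all lie below m/z 200. Your scan starts at 50 while the deciding ions are near 400, and transfer settings that suit light ions may serve heavy ones less well. The plan cannot tell you whether that loss is trivial or serious.

The warning here comes from limited experimental evidence: on a Fusion, fragments beyond about five times the first mass can be much weakened. Laboratories differ on this, so treat it as a risk to test locally. With your settings it would affect everything above roughly 250, and duplicates would agree on the same false negative.

Leave the rule unlocked until you have run a known O-glycoside from your target range at first masses of 50, 85, 100 and 150, with identical collision and filling settings. Choose the lowest start that retains the aglycone's full absolute intensity, and apply the rule only if the standard passes easily there.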